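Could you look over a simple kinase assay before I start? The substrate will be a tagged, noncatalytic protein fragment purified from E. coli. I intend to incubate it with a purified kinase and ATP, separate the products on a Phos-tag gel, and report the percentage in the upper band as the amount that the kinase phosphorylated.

Measure the starting point first. Even a protein with no kinase domain can leave E. coli carrying phosphate, and your percentage would credit that to the kinase. Compare the purified fragment with and without alkaline phosphatase on a Phos-tag gel. If it forms one band that stays put, use it as it is. If an upper band collapses into the lower one, treat the batch with phosphatase, then remove the enzyme. Since some phosphate may survive, stop one reaction at time zero, and report the final shifted percentage minus that starting percentage.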